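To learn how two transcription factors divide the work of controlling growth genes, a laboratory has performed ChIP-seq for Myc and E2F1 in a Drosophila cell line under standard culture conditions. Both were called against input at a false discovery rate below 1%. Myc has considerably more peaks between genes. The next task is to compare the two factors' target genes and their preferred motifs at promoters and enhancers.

Each list is the sum of real binding and background that passed the statistical test. For these factors, real binding is concentrated in open chromatin. Background can arise elsewhere, and its amount depends on the antibody. Input never encounters the antibody, so a strict threshold can still leave a quarter or more of peaks in closed, mostly distal DNA, where they seldom validate. An apparent difference in enhancer use could thus be a difference between reagents.

The decisive move is to demand accessibility of both lists. After ordinary artifact cleanup, get DNase-sensitive regions from this line or a close relative. Represent every peak by its best window of roughly 250 bp, and accept only windows directly overlapping those regions. Store the rejects.

Some overlap occurs by chance, so draw 1,000 size-matched random sets from input read positions and verify that the real overlap is far greater. Because losses are uneven, tally them for each factor at promoters (centers within about 500 bp of a transcription start) and at distal sites. Severe losses raise doubts about the antibody or map.

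Openness might itself produce signal, so validation needs three groups: accepted peaks, rejects, and accessible regions lacking peaks. Pick 10 to 15 of each at random for qPCR in two independent ChIPs. Calculate enrichment as the target's ChIP/input ratio divided by the mean ratio of two negative regions. Only accepted peaks should regularly reach twofold, although this cannot rule out antibody cross-reactivity.

Background should also be much poorer in motifs, active histone marks, and partner binding. If the rejects look like accepted peaks, or frequently pass qPCR, rethink the map or the filter. These checks matter because rejected peaks have had little direct testing, some will be real, and deep sequencing with reproducibility filtering may shrink the benefit.

Finally, assign targets and find motifs, treating promoter and distal sites separately because their variants may differ. Do not extend this reasoning to pioneers, heterochromatin proteins, or treatments that remodel chromatin relative to the map.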